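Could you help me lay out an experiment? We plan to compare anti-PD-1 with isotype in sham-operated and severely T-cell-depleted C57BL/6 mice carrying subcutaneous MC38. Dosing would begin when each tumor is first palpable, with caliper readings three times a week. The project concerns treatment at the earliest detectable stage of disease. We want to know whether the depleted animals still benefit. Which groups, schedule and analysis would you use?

Your starting point is right. Barely palpable MC38 tumors can respond to anti-PD-1 despite severe lymphopenia, which misleads people who take that response to mean T-cell numbers never matter. A deficit can still appear when advanced tumors receive chemoradiotherapy before the antibody. Your project, however, is about the earliest detectable disease, so a response at that stage is exactly what you need to measure.

1. Inject 200 µg anti-Thy1.2 intraperitoneally, perform thymectomy a week later, and let the mice recover for six weeks. Prepare age-matched shams alongside them.
2. Count blood T cells before implantation. The depleted mice should have less than a fifth of the sham count.
3. Implant the same number of MC38 cells at the same site in every animal. When a tumor becomes palpable, randomize that mouse to anti-PD-1 or isotype within its host group, making four groups in all.
4. Use one regimen throughout, such as three intraperitoneal doses of 10 mg/kg, three days apart. Have someone unaware of the assignments take the measurements.
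5. Confirm that anti-PD-1 slows growth in your shams. MC38 responses differ between laboratories, notably at larger sizes, so you need your own positive control.
6. Fit a growth model that accounts for repeated readings from each mouse, and test the host × treatment × time interaction. Report the benefit over isotype in each host with its confidence interval, because a nonsignificant interaction alone does not establish equal benefit.

You may well see slower growth in both hosts. The remaining T cells may be enough for such small tumors, although this experiment would not establish the reason. Go ahead with antibody alone at first palpation, and state your conclusion as one about early treatment.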